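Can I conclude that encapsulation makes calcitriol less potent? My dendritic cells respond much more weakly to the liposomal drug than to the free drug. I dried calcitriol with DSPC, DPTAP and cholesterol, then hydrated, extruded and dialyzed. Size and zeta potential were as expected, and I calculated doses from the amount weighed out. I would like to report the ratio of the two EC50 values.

Your liposomal doses are probably overstated about fiftyfold, which could explain the apparent loss of potency. Whether cationic or anionic, DSPC vesicles with cholesterol hold only around 2% of the calcitriol after extrusion and dialysis, while their size and charge look normal. That estimate has limited support, so measure your stock by reversed-phase chromatography and refit the curve against measured doses before comparing EC50 values. If the corrected range is too low to define the curve, remake the liposomes with unsaturated DOPC in place of DSPC, expecting roughly 60% retention.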